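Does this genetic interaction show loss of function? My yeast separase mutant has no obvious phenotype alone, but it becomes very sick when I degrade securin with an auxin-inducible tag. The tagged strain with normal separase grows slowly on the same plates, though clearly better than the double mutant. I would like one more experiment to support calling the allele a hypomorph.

Most people would cross it to pds1Δ and look for synthetic sickness. You might well see it, but the deletion can be aggravated by both underactive and overactive separase, so you would learn nothing about direction.

Spend the experiment on wild-type ESP1 dosage. Introduce a centromeric copy into your degron control, with empty vector for comparison. Plate serial dilutions at 25°C with and without auxin, starting at 500 µM and keeping control growth measurable.

Should that copy deepen the sickness, the cells already have too much separase activity. Your mutant then looks hyperactive, because a hypomorph would have improved growth. Rescue by the copy rules out this interpretation, while no response leaves the matter open.

The reason is that degradation often leaves some securin behind. Anaphase can then come early, whereas deletion delays it. The remnant probably activates separase without adequately inhibiting it, though that mechanism is unproven. Since degron strength, strain and temperature may alter the outcome, run the dosage test under exactly the conditions used for your mutant.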